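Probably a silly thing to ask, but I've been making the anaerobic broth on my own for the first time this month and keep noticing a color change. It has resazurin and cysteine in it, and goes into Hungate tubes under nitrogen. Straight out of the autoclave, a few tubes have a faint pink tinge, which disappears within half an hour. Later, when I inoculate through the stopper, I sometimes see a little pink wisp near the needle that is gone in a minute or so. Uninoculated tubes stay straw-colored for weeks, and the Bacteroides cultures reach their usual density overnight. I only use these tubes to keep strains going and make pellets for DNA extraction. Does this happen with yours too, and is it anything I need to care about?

That's normal for resazurin media, and your tubes sound fine. After its first reduction, the dye turns pink when it meets a little oxygen and goes colorless again as the cysteine reduces it. The tinge after autoclaving is a trace of oxygen being mopped up, and the wisp is the tiny amount that comes in with the needle or inoculum.

What matters is that the color clears. Tubes that stay straw-colored for weeks are well sealed, and your overnight growth confirms that the medium is doing its job. Bacteroides also tolerate brief oxygen exposure quite well, so there is no concern for keeping strains going or making DNA pellets.

Carry on as you are, and just let fresh tubes lose their tinge before inoculating. If you'd like to shrink the wisp, flush the syringe with sterile nitrogen first and use a fine needle, around 23 to 25 gauge, which is also kinder to the stoppers. Discard any tube that stays pink or turns pink in storage, as that usually means a worn stopper or loose cap. If a whole batch ever fails to clear, remake it with fresh cysteine and gas it for longer.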